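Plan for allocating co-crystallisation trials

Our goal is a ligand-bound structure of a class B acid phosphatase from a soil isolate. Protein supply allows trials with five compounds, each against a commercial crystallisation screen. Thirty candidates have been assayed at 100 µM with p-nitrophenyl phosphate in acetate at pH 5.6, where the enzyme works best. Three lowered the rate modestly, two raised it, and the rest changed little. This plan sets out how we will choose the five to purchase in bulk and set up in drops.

Before ranking anything, we will reassay all thirty candidates at pH 8 alongside pH 5.6, including the inactive and stimulating ones. Crystallisation screens span a wide pH range, and a compound that does nothing or accelerates the enzyme in acid may inhibit under mildly alkaline conditions. A shortlist drawn from the present data could omit the best ligand.

We will use Tris and acetate with matched salt, magnesium and detergent, adding enzyme or time at pH 8 to obtain a measurable linear rate. Timed 60 µL samples will go into 100 µL of 3 M NaOH before reading at 405 nm. For each pH separately, remaining activity is the blank-corrected compound rate divided by the blank-corrected vehicle rate.

Compounds that reproducibly inhibit at either pH stay eligible. We will confirm them in a second buffer and vary substrate and inhibitor to estimate Ki, measuring Km at each pH because it also affects percentage inhibition. The five strongest will enter trials favouring their inhibitory pH.

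Reversal with pH has been little documented, and inhibition does not guarantee crystals, so the shortlist only sets priorities.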